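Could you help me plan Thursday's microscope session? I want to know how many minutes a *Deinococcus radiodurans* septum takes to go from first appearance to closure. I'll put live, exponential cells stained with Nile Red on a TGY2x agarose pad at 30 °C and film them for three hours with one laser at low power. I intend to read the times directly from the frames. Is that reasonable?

Yes, an ordinary time-lapse will do this. Missing septa become a concern in these cells when someone relies on a 30-minute pulse of the wall label BADA, which can outline a pair while leaving its partition dark. Your dye is Nile Red, which stains membranes and shows both outlines and septa. You are also using a single gentle laser, whereas filming with two can arrest growth.

1. Let the stage reach 30 °C, and choose fields in which the cells are easy to distinguish.
2. Set the lowest power that shows the advancing septal edges clearly.
3. Take frames at a fixed interval, short enough for the precision you need, and confirm as usual that the cells keep growing.
4. For each septum whose whole formation is captured, subtract the time of first appearance from the time of closure.

The movie will not tell you where new wall is synthesized, but your timing question does not require that. Run Thursday's session with the one dye and one laser.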